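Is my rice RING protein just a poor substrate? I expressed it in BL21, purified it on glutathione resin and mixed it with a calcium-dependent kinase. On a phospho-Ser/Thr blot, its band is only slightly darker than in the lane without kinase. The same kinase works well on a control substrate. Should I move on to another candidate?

You could be discarding a good substrate. Bacterial kinases may already have filled its sites, raising the background and leaving little for yours to add. Evidence for this is limited, so check directly. Treat the protein with lambda phosphatase until the signal stops dropping, alongside an enzyme-free mock. Repurify it, then add your kinase and ATP. Blot untreated, mock, stripped and rephosphorylated samples, dividing phospho-signal by GST signal. A drop followed by recovery supports phosphorylation by your kinase, provided a kinase-dead version gives no recovery.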